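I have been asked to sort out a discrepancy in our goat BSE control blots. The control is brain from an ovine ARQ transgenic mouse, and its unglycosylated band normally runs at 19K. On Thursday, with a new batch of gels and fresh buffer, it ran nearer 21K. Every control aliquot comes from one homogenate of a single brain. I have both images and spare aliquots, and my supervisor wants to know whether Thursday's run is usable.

My first thought is that BSE really can give 21K in some ARQ mice. If these lanes came from different animals, I could not call the higher band a fault, even if another line with the same PrP always gave 19K. To identify the agent, I would type each brain and ask whether transmission was less efficient in VRQ mice than in both ARQ and bovine PrP mice.

But both lanes contain the same homogenate from the same mouse. Variation between recipients cannot explain a change between aliquots, so this is ordinary bench troubleshooting.

I will check the tube labels and loading record, then see whether the markers and scrapie control also moved. Next I will digest a spare aliquot and run it beside Thursday's leftover digest on both gel batches. If the two move together and differ by batch, I will suspect the gels. If they differ within a gel, I will look at digestion or a swapped tube. Thursday's run failed its control, so I will repeat its samples once that is fixed.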